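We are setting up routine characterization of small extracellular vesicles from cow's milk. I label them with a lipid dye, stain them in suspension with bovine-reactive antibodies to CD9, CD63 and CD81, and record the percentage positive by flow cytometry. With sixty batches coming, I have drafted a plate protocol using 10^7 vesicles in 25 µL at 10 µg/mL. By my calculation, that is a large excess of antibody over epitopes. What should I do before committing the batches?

Test staining volume and vesicle input for each antibody on one pooled sample before fixing the plate format. Calculated excess does not guarantee complete labeling. CD63 can read around four times lower in 25 µL than in 100 µL at equal concentration and input, even when CD9 and CD81 are unaffected and doubling the antibody does little. That behavior is known from melanoma vesicles with particular antibodies, so your pilot must establish whether it holds for milk.

Set up both volumes with 2.5 × 10^6 and 10^7 vesicles, each at 2.5, 5, 10 and 20 µg/mL. Include isotypes at every dose. Mix in darkness for 45 minutes at room temperature, remove unbound antibody with a 300 kDa filter, and trigger on the lipid dye. Check that counts follow dilution and that detergent removes the positive events.

For each marker, take the cheapest condition whose percentage positive cannot be improved by more volume, more antibody or fewer vesicles. If one needs 100 µL, try a quarter of the vesicles in 25 µL, and accept that saving only if the percentages agree.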